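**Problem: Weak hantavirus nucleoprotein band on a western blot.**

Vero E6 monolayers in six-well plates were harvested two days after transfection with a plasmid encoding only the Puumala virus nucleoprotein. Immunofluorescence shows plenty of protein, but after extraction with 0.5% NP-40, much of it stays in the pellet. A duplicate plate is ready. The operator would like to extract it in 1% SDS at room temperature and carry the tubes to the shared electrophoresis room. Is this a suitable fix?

Switch to 1% SDS and move the tubes under your ordinary rules for transfected cell extracts.

The choice of detergent becomes a safety question when lysis is relied on to inactivate infected cells. Hantavirus-infected monolayers can stay infectious after half an hour in unheated 1% SDS, so such lysates need a validated treatment before leaving containment. These cells received a plasmid for a single viral protein. They cannot make hantavirus, and an outgrowth test would have nothing to find. You can choose the buffer for protein recovery alone, and SDS dissolves aggregates that NP-40 leaves behind.

1. Remove the medium and rinse each well with phosphate-buffered saline to clear away serum proteins.
2. Add 200 µL of 1% SDS in 50 mM Tris-HCl, pH 7.5, with protease inhibitors. Leave the plate for ten minutes at room temperature, because SDS precipitates on ice.
3. Scrape each lysate into a tube. Sonicate briefly to shear the DNA until the liquid pipettes easily.
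4. Spin at about 16,000 × g for ten minutes at room temperature. Keep the supernatant and any pellet.
5. Measure protein with a BCA assay, preparing the standards in the same buffer.
6. Take the capped tubes to the electrophoresis room, add reducing sample buffer, and heat at 95°C for five minutes as usual.
7. Load equal amounts of protein, including a mock-transfected control. Run matching proportions of the old and new pellets alongside their extracts.
8. Transfer, confirm even loading with a total protein stain, and probe for nucleoprotein.

If the signal has moved from the pellet into the extract, the problem is solved. If the band is still faint and the pellet is empty, check the transfer and the antibody dilution next.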